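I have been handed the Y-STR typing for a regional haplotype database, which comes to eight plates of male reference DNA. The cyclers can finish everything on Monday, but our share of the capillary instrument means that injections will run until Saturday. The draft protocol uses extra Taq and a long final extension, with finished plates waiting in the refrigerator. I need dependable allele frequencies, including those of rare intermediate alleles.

The wait is my biggest problem. Taq survives cycling and can put a second untemplated base on the normal A-tailed allele, N, even in the cold. By Saturday, a vulnerable locus could have an N+1 peak a fifth to a third as tall as N. A plate left warm for days could convert entirely, and I would enter false microvariants from perfectly tidy traces.

First, I will inject a few aliquots straight from the cycler on Monday as references.

Second, and most important, I will put the plates at −20°C as soon as they finish. Plates that must queue on the instrument will get at least three volumes of formamide on thawing. EDTA at about 3 mM is an alternative, but 1 mM is too little to tie up the magnesium.

Third, I will cut the Taq and final extension to the least that removes the untailed N−1 peak. The generous amounts in the draft also encourage N+1.

Fourth, I will look at the 5′ ends of the unlabeled primers, if they are disclosed. The tendency runs G ≥ A > C > T, and tails meant to promote adenylation may need removing. That only gives me suspects, since the terminal base alone does not predict trouble.

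Fifth, I will hold untreated and stabilized aliquots for the full five days. For every locus, I will use peak heights to calculate the converted fraction, H(N+1)/[H(N) + H(N+1)]. An extra peak one third the height of N means 25% conversion. A rise confined to untreated aliquots points to ongoing enzyme activity. I need this check because the evidence covers few kits, and susceptibility depends on primers and master mix.

Finally, I will compare stored sizes with fresh ones, even for single peaks. Persistence after fresh formamide and heat argues against secondary structure. Wherever product has shifted, I will use the fresh trace or reamplify.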